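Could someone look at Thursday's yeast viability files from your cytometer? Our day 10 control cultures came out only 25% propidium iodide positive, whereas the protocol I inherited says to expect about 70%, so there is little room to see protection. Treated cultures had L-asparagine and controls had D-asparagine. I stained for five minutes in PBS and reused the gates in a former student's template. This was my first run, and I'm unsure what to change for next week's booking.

Without having seen the files, I'd suspect the inherited gates first. Replot Thursday's PI histograms with a generous scatter gate, since dead yeast often shrink, and put the threshold between the peaks.

Next week, bring unstained, fresh live and heat-killed cells (70°C, 15 minutes), plus a 50:50 mix. Stain with 5 µg/mL PI for 15 minutes in the dark. Killed cells should exceed 95% positive and the mix should read about half.

If 25% holds, your controls may really be surviving longer. Some strains can use D-asparagine as nitrogen through the Asp3 asparaginase, and D-serine can prolong survival at 10 to 30 mM without replacing L-serine nutritionally. To check whether D-asparagine also protects, start water-only cultures now as your baseline, alongside both isomers at your dose and a lower one. Plate for colonies too, since PI misses intact cells that cannot divide. If untreated cultures also survive well, check medium and aeration against the protocol and extend to days 14 and 21.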